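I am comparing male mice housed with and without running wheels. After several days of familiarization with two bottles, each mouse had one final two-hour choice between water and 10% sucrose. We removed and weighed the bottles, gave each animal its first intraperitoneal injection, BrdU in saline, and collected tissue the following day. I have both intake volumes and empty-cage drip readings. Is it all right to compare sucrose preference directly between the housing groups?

Yes, go ahead. The order of events settles the one concern that a first injection might raise. When mice are injected immediately before a brief choice test, the unfamiliar procedure can boost water intake and pull preference down with hardly any change in sucrose drinking. In that design you would give vehicle daily beforehand and watch for the water response to fade.

You had already weighed the bottles when you gave the BrdU. It cannot have influenced those measurements, and there were no later drinking sessions for it to affect. You have no reason to repeat the experiment with injection training.

Take the appropriate drip reading off each volume, then divide sucrose intake by total intake and multiply by 100. Compare wheel and no-wheel animals with your planned two-group test, treating the cage as the unit if mice shared housing. Report each fluid as well as the percentage, since running may change how much an animal drinks, and readers will want to see which bottle accounts for any difference.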